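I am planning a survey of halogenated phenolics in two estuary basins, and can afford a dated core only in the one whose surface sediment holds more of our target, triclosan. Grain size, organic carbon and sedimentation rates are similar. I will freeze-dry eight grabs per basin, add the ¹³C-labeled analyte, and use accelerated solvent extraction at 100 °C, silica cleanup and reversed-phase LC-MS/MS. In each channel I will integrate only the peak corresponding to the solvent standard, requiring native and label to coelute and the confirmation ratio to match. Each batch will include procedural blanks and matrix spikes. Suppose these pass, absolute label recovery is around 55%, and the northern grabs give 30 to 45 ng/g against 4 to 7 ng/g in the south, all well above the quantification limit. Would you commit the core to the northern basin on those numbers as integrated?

Your lowest northern value is more than four times your highest southern one, so an error would have to be large and specific to one basin to change the choice. Losing 45% of the label does not amount to such an error. You add it before extraction, and native triclosan shares its losses during cleanup and its ion suppression when the two coelute, so the ratio corrects for both. Even if that correction failed entirely in the south, those values would only rise to about 7 to 13 ng/g.

A fresh spike can extract more easily than residues aged into sediment, which could make your concentrations somewhat low. With similar grain size and organic carbon, though, there is little reason for that bias to differ severalfold between basins. Triclosan is also stable enough that extraction at 100 °C should not destroy much, and the label would track such losses.

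Does integrating only one peak miss anything you need? Triclosan is a single structure, and its neutral and ionised forms exchange far too quickly to separate on the column. Methyl triclosan and more highly chlorinated derivatives are different compounds from your target, so leaving them out is correct. For an interferent to inflate the northern peak, it would have to supply most of the signal while matching both the retention time and the confirmation ratio in all eight grabs. That is very unlikely. Contamination from personal care products is a real hazard with this analyte, but your blanks pass, and stray contamination would hardly sort itself so neatly by basin.

Patchiness is similarly unconvincing when eight grabs from each side give ranges so far apart, and similar sedimentation rates mean that comparable grabs cover similar periods. They cannot tell you what lies at depth, but your criterion concerns the surface, and on that ranking I would be very confident. Yes, I would accept the numbers as integrated and commit the core to the northern basin.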